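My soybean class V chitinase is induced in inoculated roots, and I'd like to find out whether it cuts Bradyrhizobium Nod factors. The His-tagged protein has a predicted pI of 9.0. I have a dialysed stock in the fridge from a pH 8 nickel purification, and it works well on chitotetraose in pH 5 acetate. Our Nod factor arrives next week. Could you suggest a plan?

Make a new batch on the day you start the reactions. Your stock and buffer could give a false negative however well they work on chitotetraose, possibly because pH 8 lies near the pI or because Nod factor cleavage needs less acidic conditions.

Keep lysis, washing and elution cold and at pH 7.5. As soon as the protein comes off in 600 mM imidazole, add an equal volume of glycerol and neutralise to pH 7.0 with 500 mM sodium acetate, pH 4.0. Rehearse this on buffer alone, expecting roughly 0.47 volumes. Leave out dialysis, as a large dilution takes care of the imidazole.

Combine fresh enzyme at 0.25 µg/mL with 60 µM Nod factor, 10 µg/mL BSA and 0.5% DMSO in 25 mM potassium phosphate, pH 7.0. Give it and an empty-vector control 12 hours at 37 °C, then examine butanol extracts by C18 chromatography and mass spectrometry.

This approach is proven for just one chitinase. If yours shows nothing, try pH 5, 6 and 7 together, more enzyme with imidazole controls, and another Nod factor.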